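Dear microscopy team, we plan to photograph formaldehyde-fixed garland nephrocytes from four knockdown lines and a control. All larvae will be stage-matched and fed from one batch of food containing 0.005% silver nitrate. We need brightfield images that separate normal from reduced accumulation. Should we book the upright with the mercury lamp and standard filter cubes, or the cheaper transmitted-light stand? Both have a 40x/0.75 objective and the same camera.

Differences in the silver supplied would be the usual concern, but your single batch of food takes care of that.

The less obvious issue is that you need a stored tracer to supply its own contrast. If its colour develops with illumination, matching optics cannot guarantee a good picture, because the tracer may still be in its faint form. Silver inclusions in these cells can be yellowish against the bright field. On the cheaper stand you would risk underestimating the controls and overlooking a partial defect.

Please book the upright, and warm its mercury lamp even though your pictures use transmitted light. Roughly 10 seconds through the DAPI cube makes the inclusions permanently brown, probably because silver compounds are reduced to metal. Lamps vary, so first photograph a spare control after 0, 5, 10, 20 and 40 seconds in total, and choose the earliest time after which nothing darkens further.

For the experiment, locate each cluster in brightfield, give it that exposure, close the shutter and photograph. Do this for all five genotypes, including clusters with no visible granules, and leave the objective, attenuation, diaphragm and camera settings alone throughout.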